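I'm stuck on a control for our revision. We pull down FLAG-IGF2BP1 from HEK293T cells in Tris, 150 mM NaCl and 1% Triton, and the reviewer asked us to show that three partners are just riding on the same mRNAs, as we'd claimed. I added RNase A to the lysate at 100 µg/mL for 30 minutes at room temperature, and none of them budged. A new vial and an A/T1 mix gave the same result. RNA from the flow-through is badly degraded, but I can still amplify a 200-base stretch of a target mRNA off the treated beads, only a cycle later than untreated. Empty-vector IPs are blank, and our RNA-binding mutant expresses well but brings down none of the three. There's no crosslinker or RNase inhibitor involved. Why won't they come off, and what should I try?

Your partners are probably still attached to RNA that the RNase can't reach. A one-cycle shift means roughly half of that 200-base stretch survives on the beads, whereas the flow-through only reports on unbound RNA. IGF2BP1 forms very stable complexes that can shield RNA, and both A and T1 need accessible single strands. Tightly packed particles can resist even your RNase dose at 150 mM NaCl, but may open up at higher salt. Your mutant result fits this explanation.

I'd work through the following, starting with a no-RT control to confirm that the amplicon comes from RNA.

1. Raise the salt during the digestion itself. Adjust lysate aliquots to 150, 450 and 600 mM NaCl, incubate each with and without RNase A as before, then IP and wash identically. Compare partner-to-bait ratios within each pair and repeat the qPCR. RNase-dependent loss only at high salt supports a protected RNA bridge. Loss with salt alone says nothing about RNA, so in that case try an intermediate concentration, such as 300 mM.

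2. If the RNA survives, digest after the IP with a broader nuclease. Split washed beads between mock treatment, Benzonase (250 to 500 U/mL with 2 mM magnesium chloride) and micrococcal nuclease (about 20 gel units/µL with 5 mM calcium chloride). Use Tris at pH 8 with 50 to 100 mM NaCl and no EDTA or EGTA, and shake for 30 minutes at 37°C. Blot both beads and supernatant, and repeat the qPCR. You want the partners released as the RNA falls by five or more cycles, with the bait staying put. You can also try RNase I, which cuts after any base.

3. If the RNA goes but the partners remain, they may have aggregated on the beads, as RNA-binding proteins often do when stripped of RNA. Elute with FLAG peptide (3xFLAG if that's your tag) at 150 µg/mL, spin hard and blot the soluble fraction. Partners that still co-elute may have protein contacts that need RNA only to assemble.

Blot for PABPC1 too, as a familiar RNA-bridged control, although its release alone doesn't prove complete digestion.

If nothing releases them, present the mutant data and change the claim to "association requires RNA binding by IGF2BP1." Showing by RIP-qPCR that each partner binds the same transcripts would support that without claiming you've excluded protein contacts.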